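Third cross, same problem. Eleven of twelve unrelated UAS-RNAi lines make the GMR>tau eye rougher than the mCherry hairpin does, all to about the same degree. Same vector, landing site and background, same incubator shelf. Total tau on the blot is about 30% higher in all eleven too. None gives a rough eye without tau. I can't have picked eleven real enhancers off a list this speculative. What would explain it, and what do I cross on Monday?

My bet is that the mCherry control is suppressing, and your eleven lines show the true baseline. A control that lowers tau by about a quarter would explain both the blot and the eyes. The hairpin may have an off-target effect on GAL4 or tau expression, or the stock may have picked up a modifier or not be what the label says. GAL4 titration is unlikely with matched vectors, unless that stock carries an extra UAS insertion.

On Monday, cross GMR>tau to two other neutral hairpins in the same vector and site, such as luciferase and GFP, and to the empty landing-site stock. Alongside, run your current mCherry stock, a fresh copy if a neighbour has one, two of the eleven, and the twelfth line. Keep the cross direction the same, score one sex blind at matched age, and blot heads for tau.

If the new hairpins look like the eleven, replace the control and rescore. Fresh mCherry tells you whether the hairpin or your stock was responsible. If all the controls agree with mCherry, cross a few of the eleven to GMR>GFP or lacZ to test for a general rise in GAL4-driven expression.

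Hang on to the twelfth line. If it resembles mCherry, it may be your one real suppressor and deserves a second, independent hairpin.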